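When is a trusted factor untrustworthy? Consider testing baked goods for egg with antibodies. The share detected falls at trace levels, and the reason is unknown. A recovery factor from a heavily spiked reference therefore makes a contaminated product look cleaner than it is.

Consider also storing a dimethylaminoethyl acrylate polymer. Simple hydrolysis slows tenfold per pH unit as base is removed, but this polymer gains far less protection, probably because of conditions around its amino groups. The mechanisms need not match: both errors come from exporting a calibration.

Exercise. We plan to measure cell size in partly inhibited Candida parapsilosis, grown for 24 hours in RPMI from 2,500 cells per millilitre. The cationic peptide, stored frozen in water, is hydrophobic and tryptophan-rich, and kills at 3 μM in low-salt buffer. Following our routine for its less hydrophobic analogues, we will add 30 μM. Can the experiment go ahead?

Solution. The routine is being extended beyond the compounds that shaped it, and will predict their behaviour regardless. Those analogues correspond to the spiked reference and the simple reaction. If the newcomer copes better with salt, the dose is too high, and we would size cells that never grew.

With Candida albicans, limited evidence shows that a less hydrophobic analogue can need thirty times its buffer killing concentration, yet a tryptophan-rich one can inhibit dilute cultures at its own. Sublethal doses can then lie below the buffer value. For our species this is a suspicion, so first test twofold dilutions from 0.4 to 100 μM under the planned conditions. Find 90% metabolic inhibition and try a quarter to a half of that dose. Proceed once treated cells grow well, though less than controls, with membranes mostly intact.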